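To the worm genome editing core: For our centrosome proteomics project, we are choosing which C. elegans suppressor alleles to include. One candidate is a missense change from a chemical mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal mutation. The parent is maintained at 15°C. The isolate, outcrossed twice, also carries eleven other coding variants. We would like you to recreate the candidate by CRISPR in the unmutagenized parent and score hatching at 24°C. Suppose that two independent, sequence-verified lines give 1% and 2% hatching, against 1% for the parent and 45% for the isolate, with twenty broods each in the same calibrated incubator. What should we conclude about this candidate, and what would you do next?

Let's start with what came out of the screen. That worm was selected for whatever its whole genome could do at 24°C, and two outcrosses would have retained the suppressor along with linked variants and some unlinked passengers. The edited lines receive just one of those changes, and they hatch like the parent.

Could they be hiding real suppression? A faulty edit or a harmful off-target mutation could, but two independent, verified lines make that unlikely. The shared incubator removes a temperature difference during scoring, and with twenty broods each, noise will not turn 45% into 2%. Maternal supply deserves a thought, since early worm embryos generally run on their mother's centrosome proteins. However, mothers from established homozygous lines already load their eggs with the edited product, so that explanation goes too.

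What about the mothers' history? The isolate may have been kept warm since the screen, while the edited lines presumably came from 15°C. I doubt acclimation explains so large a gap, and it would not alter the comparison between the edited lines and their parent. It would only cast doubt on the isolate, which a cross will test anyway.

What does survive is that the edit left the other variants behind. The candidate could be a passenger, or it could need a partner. But would needing a partner at 24°C mean that it does nothing alone? Hatching is all or none for each embryo, and at 1% the parent is on the floor of the assay. If most embryos are well short of the function they need, a change could restore part of it and hatch almost none of them. In the isolate, other variants might supply the remainder. A passenger and a real partial suppressor could both give your numbers.

Since the mutation is temperature-sensitive, we can shrink that shortfall by cooling slightly. Where the parent is just beginning to survive, a modest gain in function should produce a visible gain in hatching. We don't know where that happens, and the transition may be steep, so the steps should be small.

I would conclude only that the change does not reproduce the isolate's rescue at 24°C, and keep it as a candidate. Next, I would score both edited lines beside the parent and isolate, all reared alike, at 24, 23.5 and 23°C, going lower if the parent is still on the floor. We should also revert the change in the isolate to see whether its rescue depends on it. If both lines beat the parent at a milder temperature, you have a partial suppressor. Drop it only if they don't and reversion changes nothing.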